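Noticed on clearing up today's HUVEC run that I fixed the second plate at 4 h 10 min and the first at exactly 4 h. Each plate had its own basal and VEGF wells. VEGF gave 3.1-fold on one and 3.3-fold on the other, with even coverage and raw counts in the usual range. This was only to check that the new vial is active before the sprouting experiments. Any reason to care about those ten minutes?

No, those ten minutes don't matter here. They add about 4% to the incubation, and each plate had its own basal wells, so the VEGF wells were compared with controls that ran for exactly as long. The gap between 3.1-fold and 3.3-fold is well within ordinary plate-to-plate variation, and with even coverage and your usual raw counts, the vial is clearly active.

Note the actual fixation times and the lot number, and go ahead with the sprouting experiments. If you haven't already, freeze the VEGF in single-use aliquots with carrier protein, such as 0.1% BSA, so it keeps the activity you've just confirmed.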